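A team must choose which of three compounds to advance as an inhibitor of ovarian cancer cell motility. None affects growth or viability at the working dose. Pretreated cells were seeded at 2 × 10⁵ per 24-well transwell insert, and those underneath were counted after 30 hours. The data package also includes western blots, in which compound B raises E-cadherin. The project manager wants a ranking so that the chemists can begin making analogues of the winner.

**1. Most people would first rank the compounds by the fall in migrated cells. Why could that misdirect the chemists?**

That many cells roughly cover the membrane. If B makes them stickier, they can restrain one another on top throughout the long incubation. B could then win while leaving individual motility unchanged, or even increasing it.

**2. What should the team measure before choosing?**

They should test vehicle and every compound at about 2 × 10⁴ cells per insert, alongside 2 × 10⁵. They can pilot 4, 8 and 16 hours, keeping below the doubling time and inspecting the tops before swabbing. The right endpoint is the earliest countable one at which all sparse groups remain mostly single cells. Scarce migrants call for counting whole membranes and adding inserts.

**3. Which numbers should decide the ranking?**

The sparse treated-to-vehicle ratios should decide it, with time-matched dense ratios reported separately. If B inhibits only under crowding, it is a poor lead for individual motility. Evidence for such reversals is limited, so the team should also check whether B-treated cells aggregate more when shaken in a nonadhesive dish.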